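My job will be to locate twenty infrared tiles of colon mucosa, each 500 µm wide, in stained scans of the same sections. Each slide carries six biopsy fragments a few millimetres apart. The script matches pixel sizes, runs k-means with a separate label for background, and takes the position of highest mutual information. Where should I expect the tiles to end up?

I'll be taking the maximum over windows with very different contents. Whatever else lifts the score will be overrepresented among the winners. Brain imaging has a similar difficulty: an MRI effect of fibre spread can be confidently misread because myelin density varies alongside it and enters the same slope.

Here the extra contributor is the boundary between glass and tissue, and six fragments offer plenty. Mutual information is satisfied whenever labels coincide predictably, even mucosa with glass, and a separate background label doesn't forbid that. Pure glass scores zero, so I expect misplaced tiles to hang off fragment edges, giving their spectra the wrong histology.

I'll switch to restricted mutual information, which puts a modest cost on tissue meeting background and none on pairings between tissues. I need background masks from raw infrared absorbance and from near-white stain pixels. With b the fraction of pixels in both masks and m the fraction in exactly one, I'll maximize MI + m·log(1−α) + b·log(1 + αm/b), dropping the last term when b is zero. I'll begin with α = 0.25, then confirm that m is small and the crypts line up.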